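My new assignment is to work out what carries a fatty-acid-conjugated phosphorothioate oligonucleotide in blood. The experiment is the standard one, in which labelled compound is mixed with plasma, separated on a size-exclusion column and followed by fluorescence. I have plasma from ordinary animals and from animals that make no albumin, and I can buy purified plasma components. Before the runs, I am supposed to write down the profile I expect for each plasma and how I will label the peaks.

My first thought is albumin in one plasma and lipoproteins in the other, but that considers only the fatty acid. The backbone binds proteins too. Histidine-rich glycoprotein (HRG) binds it with low-nanomolar affinity and is about albumin's size, so it could take over without the peak moving. My candidate list matters more than anything else.

First, I will measure Kd for albumin, HDL, LDL, HRG and transferrin by fluorescence polarization with 2 nM probe. Testing conjugated and unconjugated oligonucleotide will show which interactions need the lipid.

Second, I will weight each carrier as w = C/Kd, with C the molar concentration of binding sites. At trace probe levels its share is about w/(1 + Σw). In round illustrative terms, albumin scores a couple of thousand, HRG a few hundred, and HDL and LDL a few tens each. LDL binds tightly, but there are very few particles.

Third, I will delete albumin, enter concentrations measured in the deficient plasma, and add up the shares in each elution window. Knockouts compensate, and many proteins may roughly double. On those weights, I predict a main peak at 60–80 kDa in both plasmas, with little lipoprotein signal.

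Fourth, I will check that in whole plasma, with free probe and unconjugated controls. I will also titrate both plasmas to compare overall affinity, because binding to isolated components can mislead.

Fifth, I will deplete each leading candidate selectively and add it back. Until the signal falls and returns, my label will be "60–80 kDa carrier", even in normal plasma.

The knockout evidence is slim and HRG is only a candidate, so these checks are necessary. The weights are a rough equilibrium guide, and the column may lose short-lived complexes. Scarce carriers could saturate at therapeutic levels, and I should not extend the answer to cholesterol conjugates, other backbones or other species without testing.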